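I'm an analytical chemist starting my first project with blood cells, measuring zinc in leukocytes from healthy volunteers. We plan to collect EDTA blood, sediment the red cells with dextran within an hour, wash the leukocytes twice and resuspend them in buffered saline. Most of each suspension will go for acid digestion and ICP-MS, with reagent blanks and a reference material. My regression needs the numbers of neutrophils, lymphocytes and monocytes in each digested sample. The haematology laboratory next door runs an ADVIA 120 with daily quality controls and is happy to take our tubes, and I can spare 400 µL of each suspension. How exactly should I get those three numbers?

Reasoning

Could I take the numbers from the original blood? No, because sedimentation and washing lose each cell type to a different degree. The count must describe the suspension that you digest.

Is the ADVIA the obvious answer, then? Your volume is enough, and the cells are fresh. But its routine differential is designed for whole blood. It exposes cells to detergent, fixative and heat, then classifies them by size and peroxidase staining. Its other white cell channel uses acid and surfactant to strip cytoplasm.

What changes in saline? You have removed the plasma and most red cells, which normally take up some of that detergent. The leukocytes may therefore be damaged or shifted across the classification boundaries. I could get a believable total with the wrong proportions. Would daily controls reveal this? They would not, because they do not mimic your matrix. I cannot be sure of the size of the error, but I think the risk is substantial. Misclassification would feed directly into your zinc coefficients.

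Could I add plasma back to the counting aliquot? That might help, but it would need its own validation. A chamber count and stained slide would work, though monocyte precision would be poor. Antibody staining with counting beads avoids both problems.

I would therefore use bead-based flow cytometry. Mix the final suspension gently and take the counting aliquot just as you remove the portion for digestion. Stain 100 µL for CD45, CD14, CD15 and CD16, and add a known number of beads, with no further washing. Gate lymphocytes by bright CD45 and low side scatter, monocytes by CD14, and neutrophils by CD15 and CD16. Collect at least a thousand monocytes. For each type, divide cell events by bead events, then multiply by beads added per microlitre of suspension. Multiply that concentration by the microlitres digested to get your three numbers.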